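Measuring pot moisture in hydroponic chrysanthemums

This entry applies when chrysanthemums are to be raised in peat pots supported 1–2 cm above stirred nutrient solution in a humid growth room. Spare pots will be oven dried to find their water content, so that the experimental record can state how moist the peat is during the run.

Roots clinging together across the gap are the sign to watch for. Such pots can exceed 70% water by volume, whereas fresh transplants can fall below 30%.

1. Inspect roots without raising pots, because lifting can create bundles.
2. Sort pots into unconnected, separately rooted and wet-bundled classes, because suspension does not guarantee dryness.
3. Dry spares from every class, early and after establishment, since connections change. Percent water equals 100 × grams lost / pot volume in cubic centimetres.
4. Because one mean hides the spread, record each class's frequency, moisture and days since transplanting.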